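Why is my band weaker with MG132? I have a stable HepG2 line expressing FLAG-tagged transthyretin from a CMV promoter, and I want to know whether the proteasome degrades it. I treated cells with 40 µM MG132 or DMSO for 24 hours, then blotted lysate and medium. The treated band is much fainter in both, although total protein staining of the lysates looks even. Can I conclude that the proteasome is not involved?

**Best answer:** The usual reading treats band intensity as a measure of degradation, but that requires unchanged synthesis, which CMV does not guarantee. Long, high-dose MG132 can lower transgene mRNA enough to cut protein severalfold in both cells and medium. Evidence for this is narrow, so check your own line. Run RT-qPCR on matched samples with DNase treatment, controls lacking reverse transcriptase and stable reference genes. If the transcript also fell, your blot neither establishes nor excludes proteasomal degradation. Try 1–10 µM for 2–8 hours, confirm that mRNA holds, and measure turnover with a short chase.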